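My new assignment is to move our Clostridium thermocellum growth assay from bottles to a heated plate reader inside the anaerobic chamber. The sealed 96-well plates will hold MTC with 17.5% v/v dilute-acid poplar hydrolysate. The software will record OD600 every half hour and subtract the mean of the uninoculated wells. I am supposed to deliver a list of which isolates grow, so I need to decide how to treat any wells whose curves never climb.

Before I call any flat well a non-grower, I must compare its supernatant with that of the uninoculated wells. C. thermocellum can lighten this medium enough to read below the blank, and automatic subtraction would let that loss cancel real turbidity. The evidence is only negative readings and noted fading, with no color measurement, but the comparison is cheap.

I will spin samples inside the chamber and promptly read equal volumes of supernatant at 600 nm against water. Matching values let a flat curve stand, and strongly rising wells need nothing extra.

Isolates with lighter supernatants or negative curves get a rerun with replicate wells to harvest at time zero and each later point. I will try whole-sample OD minus that sample's supernatant OD, which is sound photometry though untried in this system. Both readings go against water at identical fill volumes, since volume sets the path length. Uninoculated wells get the same treatment.

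Precipitate would pass for cells, so I will count cells for apparent or borderline rises and add the confirmed isolates to my list of growers.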